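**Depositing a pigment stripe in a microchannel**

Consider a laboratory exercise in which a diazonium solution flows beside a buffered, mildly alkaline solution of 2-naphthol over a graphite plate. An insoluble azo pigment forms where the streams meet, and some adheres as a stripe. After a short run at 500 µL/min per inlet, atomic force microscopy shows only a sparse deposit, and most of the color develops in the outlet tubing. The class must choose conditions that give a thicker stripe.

The usual remedy is to reduce the flow so that more reaction occurs inside the channel. Its weakness is that byproducts also have longer to accumulate, which matters if one destroys the species that builds the film. When diazonium salts are activated with iodide, for example, the resulting iodine can trap aryl radicals, and slower flow can give thinner films.

Here the second stream contains naphthol. Azo coupling is an ionic reaction that needs no radicals and produces no iodine, and the buffer takes up the acid released. The ordinary reasoning therefore applies, and the color in the tubing indicates that the reagents are leaving too soon.

Calculate residence time as channel volume divided by total flow, then double it in stages by using 250, 125 and about 60 µL/min per inlet. Keep the run length constant and measure the step to bare graphite at the same position each time. Select a flow at which the stripe forms well within the channel, and continue until it is thick enough, watching for blockage by loose pigment.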